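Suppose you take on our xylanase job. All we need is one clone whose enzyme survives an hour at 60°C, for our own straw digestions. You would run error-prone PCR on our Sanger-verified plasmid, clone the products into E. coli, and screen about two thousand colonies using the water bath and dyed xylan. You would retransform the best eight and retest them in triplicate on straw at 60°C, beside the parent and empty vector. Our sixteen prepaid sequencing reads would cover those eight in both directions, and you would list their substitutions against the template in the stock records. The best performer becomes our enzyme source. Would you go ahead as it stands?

The screen registers dye released from xylan. Taking the water-bath step to mean the required hour at 60°C before substrate is added, a strong signal means that plenty of active enzyme remains. That could reflect greater stability, but also a heavier inoculum, higher expression, a cool spot in the bath or a host mutation.

Retransformation removes host mutations, and triplicate retesting makes it unlikely that a handling accident wins twice. The empty vector accounts for sugars leached from straw or supplied by the extract, while the parent shows whether anything has improved. A variant that works only on dyed xylan will fail on straw. Higher expression could still contribute to a win, but a clone that retains activity after the heat challenge and then digests straw best at 60°C supplies what is wanted, whatever the mechanism.

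A missing signal could mean a good variant grew poorly, and two thousand colonies will sample only part of the possible diversity. Since just one useful clone is needed, overlooked variants matter little. The round might yield no improvement, but the parent comparison would make that plain.

Sequencing registers differences from the recorded template, so a mutation already in the stock could be mistaken for a new one. However, the starting plasmid is Sanger-verified, and any such difference would stand out by appearing in all eight clones. Paired reads should span a typical single-domain xylanase gene. A longer gene might leave a gap, and some listed substitutions may be passengers, but neither affects the choice, which rests on performance and makes no claim about which change is responsible.

The remaining risk is mainly the ordinary one of finding no winner in a single round, with little chance of adopting a useless enzyme unawares. The job should go ahead as it stands.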